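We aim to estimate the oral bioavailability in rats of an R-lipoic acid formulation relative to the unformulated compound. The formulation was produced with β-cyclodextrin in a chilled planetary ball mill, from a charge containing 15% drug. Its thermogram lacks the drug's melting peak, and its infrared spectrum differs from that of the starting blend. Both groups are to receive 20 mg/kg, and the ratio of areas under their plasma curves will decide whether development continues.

Before dosing, we will measure intact drug in replicate powder extracts by HPLC, checking extraction against unmilled blend. Milling can degrade a large share of lipoic acid despite chilling, with thermal and infrared results still suggesting complexation. Trusting the 15% figure could therefore make underdosing look like poor absorption.

Powder per kilogram will equal 20 mg divided by the measured drug fraction, and each plasma area will be divided by its assayed dose before comparison. If loss is substantial, we will instead prepare and assay a spray-dried or freeze-dried batch, since extra powder would also deliver more of any degradation products.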